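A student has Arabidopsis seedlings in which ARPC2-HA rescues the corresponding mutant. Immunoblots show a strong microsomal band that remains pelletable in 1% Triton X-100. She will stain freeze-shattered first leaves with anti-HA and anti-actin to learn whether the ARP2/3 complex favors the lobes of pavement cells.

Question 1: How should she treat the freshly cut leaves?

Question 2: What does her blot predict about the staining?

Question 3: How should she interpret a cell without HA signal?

Answer 1: She should crosslink with MBS before the leaves meet any aldehyde. They need 20 minutes in 400 µM MBS, followed by one hour in 200 µM MBS, 2% fresh formaldehyde and 0.5% glutaraldehyde. Both baths are used at room temperature and contain 0.05% Triton, 100 mM PIPES, 10 mM EGTA and 4 mM MgCl₂ at pH 6.9. MBS is added fresh from dry DMSO, with no Tris, glycine or thiols present. Once washed and shattered, the tissue tolerates 0.1% Triton.

Answer 2: It shows that the protein is present but predicts nothing about retention. Aldehydes alone can leave the complex extractable, making lobes look empty. MBS secures it by joining amines to thiols, whereas saponin is an untested alternative.

Answer 3: If actin is also dark, antibodies probably never entered. If actin is labeled, she should suspect extraction and review her crosslinking. The loss has only been described qualitatively, by one group, so she should photograph leaves prepared with and without MBS, plus untagged leaves, using the same exposure.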